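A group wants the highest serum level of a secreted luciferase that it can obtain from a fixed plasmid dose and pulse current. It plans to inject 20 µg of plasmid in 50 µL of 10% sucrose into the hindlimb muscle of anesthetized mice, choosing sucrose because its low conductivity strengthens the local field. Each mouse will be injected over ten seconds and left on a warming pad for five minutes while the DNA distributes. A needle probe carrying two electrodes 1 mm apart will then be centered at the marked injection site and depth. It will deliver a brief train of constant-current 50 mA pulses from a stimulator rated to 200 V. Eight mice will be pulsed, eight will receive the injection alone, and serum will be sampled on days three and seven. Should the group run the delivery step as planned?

At constant current, the local field equals the current density divided by the conductivity, so sucrose can indeed strengthen it. A 10% solution is close to isotonic, and 50 µL is ample to surround electrodes 1 mm apart, making small placement errors tolerable. The benefit, however, requires that the fluid between the electrodes still be low in salt when the pulses arrive.

Small ions diffuse at roughly 0.001 square millimeters per second, carrying them nearly a millimeter in five minutes. An intact spherical bolus, about 2.3 mm in radius, could keep a poorly conducting core that long. But fluid injected into muscle spreads between fibers and bundles, in layers probably no more than a few tenths of a millimeter thick. Salt from the surrounding tissue crosses those distances in seconds to tens of seconds. Plasmid diffuses hundreds of times more slowly even in water, and would move only tens of micrometers during the entire wait. Its distribution is set mainly by the pressure of the injection.

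The pause therefore adds little DNA spread while allowing much of the conductivity difference to disappear. The same 50 mA would then produce a field closer to that obtained with saline. Pulsed mice would probably still outperform the injection-only group on both sampling days, so the experiment would look successful without revealing that the intended advantage had been lost.

Pulsing sooner does mean facing a higher resistance, and a 200 V stimulator can sustain 50 mA only up to 4 kilohms. A stronger field could also injure some fibers. The loss of low conductivity during the wait is thus more certain than the amount of luciferase to be gained by avoiding it.

The group should remove the five-minute wait, positioning the probe beforehand and pulsing within seconds of finishing the injection. It should first confirm from voltage and current traces that the full 50 mA is delivered, and keep a few mice on the original delay to check that earlier pulsing raises serum levels.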